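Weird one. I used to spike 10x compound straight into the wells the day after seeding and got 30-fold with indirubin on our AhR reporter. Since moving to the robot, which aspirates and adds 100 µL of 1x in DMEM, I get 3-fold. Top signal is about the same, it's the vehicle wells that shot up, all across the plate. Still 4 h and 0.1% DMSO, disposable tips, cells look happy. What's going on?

The fresh DMEM is probably activating AhR. Light converts tryptophan in medium into potent agonists, including FICZ, but even DMEM stored dark can be strongly active, and 10% FBS damps this unpredictably. With your old method, the cells had overnight to metabolise the agonists, but now every well gets a new dose and you read at four hours, near the peak response. Indirubin already saturates the reporter, so only the baseline rises.

The simplest fix is to have the robot add 11 µL of 10x to the existing 100 µL without aspirating. If you need the exchange, rinse gently and dose in warm PBS or pure adult human serum, which have little AhR activity, or try conditioned medium from spare cells. Check attachment, since calcium-free PBS loosens cells. Changing fluid can reverse agonist rankings, so rerun your reference compounds and compare only within one fluid.

The less likely cause is indirubin contaminating a shared reservoir or diluent, which disposable tips wouldn't prevent.

One vehicle-only plate should separate these. Compare your old spike, removing and returning the same medium, a manual change into your usual DMEM, a manual change into PBS or your chosen replacement, and the robot change. Run each with and without 10 µM of the antagonist CH-223191, since background may differ in your cells: you want a low signal that it barely reduces. If your usual DMEM raises the signal by hand too and the replacement doesn't, it's the medium. If only the robot wells rise, replace its reservoirs and diluent, cover the reservoirs and check how long medium sits under the deck lights. If returning the old medium does it, the handling is responsible, and spiking avoids that too.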